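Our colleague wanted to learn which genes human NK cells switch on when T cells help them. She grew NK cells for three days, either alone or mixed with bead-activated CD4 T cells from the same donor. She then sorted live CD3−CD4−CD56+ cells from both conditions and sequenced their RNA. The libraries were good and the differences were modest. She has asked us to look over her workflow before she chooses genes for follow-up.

The sort needs repeating before she chooses genes. NK cells touching activated T cells can pick up surface CD3 and stain dimly for CD4, apparently by transfer. Her gate could discard anywhere from one in twenty to over a third of them, probably including those that received help. She should label NK cells with CFSE before mixing, controls included, and sort live, dye-positive singlets with NK markers, excluding events as bright for CD3 or CD4 as the T cells. The effect on expression is inferred, so sequencing CD3-dim cells separately would test it.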